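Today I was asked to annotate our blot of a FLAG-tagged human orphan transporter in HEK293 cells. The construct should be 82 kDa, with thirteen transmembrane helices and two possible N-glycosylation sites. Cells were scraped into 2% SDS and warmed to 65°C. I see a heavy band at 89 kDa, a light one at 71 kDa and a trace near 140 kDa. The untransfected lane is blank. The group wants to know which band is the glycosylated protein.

A glycosylated multipass monomer can run below its predicted mass, while its aggregate can form a crisp band just above the prediction. SDS extraction at 65°C can be enough to put most of the protein there. So 71 kDa is a serious candidate, and the blank control only tells me that the bands depend on transfection.

What I need most is a gentle preparation beside the heated one. I'll freeze-thaw the same cells with protease inhibitors, collect membranes (100,000 g, 30 minutes, 4°C), and solubilize them overnight at 4°C in buffered saline containing inhibitors and 1% dodecyl maltoside. After respinning, the supernatant will sit in reducing SDS buffer overnight at room temperature.

Any band that gains from the lower one under harsh handling is a probable aggregate, and it should also grow when I hold mild extract at 37°C for 0 to 2.5 hours. One that stays unchanged may be real. Then I'll try Endo H, PNGase F and a mock digest on mild material denatured at 37°C, and check the candidate with antibodies to both ends. Today's annotations will all say "putative".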